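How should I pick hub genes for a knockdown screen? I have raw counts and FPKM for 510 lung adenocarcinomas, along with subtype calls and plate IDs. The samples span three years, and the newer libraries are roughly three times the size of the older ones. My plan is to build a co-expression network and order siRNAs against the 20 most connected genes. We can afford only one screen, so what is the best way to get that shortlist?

Most people would feed log FPKM into the network after glancing at a PCA plot, but that can give you the wrong hubs. Many genes' counts in tumours aren't proportional to library size, so scaling leaves gene-level trends, even when the first two components look clean. Cohorts pooled like yours show false correlations and lose real ones, and connectivity is calculated from those correlations.

Correct with RUV-III and pseudo-replicates first:

1. Take logs of the raw counts.
2. Average each subtype's samples within every plate holding at least two or three of them. Declare one subtype's averages to be replicates across plates.
3. Supply control genes that reflect unwanted variation but little biology.
4. Choose the number of factors to remove so that genes' Spearman correlations with raw library size shrink while known subtype differences survive.

Purity can still link genes afterwards. If you want cancer-cell hubs, also pair the average of each subtype's three purest tumours with that of its three least pure, cohort-wide.

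Build the network on the corrected matrix and order siRNAs against its top 20.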